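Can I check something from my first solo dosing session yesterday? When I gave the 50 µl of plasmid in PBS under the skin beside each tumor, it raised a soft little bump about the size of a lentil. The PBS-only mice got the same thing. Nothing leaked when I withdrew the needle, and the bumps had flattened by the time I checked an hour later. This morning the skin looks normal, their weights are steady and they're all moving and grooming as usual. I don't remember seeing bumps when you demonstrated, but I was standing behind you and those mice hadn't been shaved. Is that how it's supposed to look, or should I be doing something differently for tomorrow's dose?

Yes, that's exactly how it should look. The bump is just the 50 µl sitting under the skin until it's absorbed, and fur would have hidden it during the demonstration. With no leakage and normal skin today, there's nothing to change.

For tomorrow, keep to the usual routine:

1. Go in bevel up and inject slowly, at the same distance from each tumor.
2. Pause a few seconds before withdrawing, and let the bump settle without rubbing it.
3. Shift the entry point slightly so you aren't reusing the same puncture.

Take any caliper measurements before dosing, since the bump can make a tumor read larger. Just flag any swelling that's still there the next day, or skin that turns red or scabs.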